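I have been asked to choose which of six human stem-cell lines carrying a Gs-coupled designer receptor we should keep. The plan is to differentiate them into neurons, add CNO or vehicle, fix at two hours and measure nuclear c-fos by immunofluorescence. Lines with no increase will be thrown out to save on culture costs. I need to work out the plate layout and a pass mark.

A quick c-fos ranking could put working lines in the bin. In mouse AgRP neurons, an activated Gs-DREADD gives no detectable c-fos increase at two hours, yet phosphorylated CREB (pCREB) rises and the animals overeat for days. The phosphorylated CREB might need a partner signal to induce Fos, or c-fos might rise at some other time. I can't tell in advance whether our human neurons will follow suit, so I need to try both stains before setting a pass mark.

I'll use about three independent cultures, each split between CNO and vehicle, with receptor-free cells given CNO as a further control. Medium changes will be matched throughout. Sister wells get pCREB or c-fos antibody, alongside known positive samples, and I'll score the percentage of receptor-positive cells stained in each culture.

pCREB is my first candidate. If it responds, its difference and its spread between cultures will set the replication for the screen. c-fos gets a vote only if it tracks activation in the pilot. Until then, all six lines stay.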